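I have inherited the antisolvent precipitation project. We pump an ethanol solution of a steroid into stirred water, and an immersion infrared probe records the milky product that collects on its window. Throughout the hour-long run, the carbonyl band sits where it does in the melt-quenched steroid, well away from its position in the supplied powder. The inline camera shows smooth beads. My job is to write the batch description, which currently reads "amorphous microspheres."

Test for crystalline order before keeping that description. Infrared has the same limit as Raman here: my band argues against the supplied crystal, but another polymorph could absorb where the glass does. Beads can also crystallize without losing their outline. I will sample the window deposit, suspension and sediment separately, early, midway and late, and examine each immediately, still wet, between crossed polarizers while rotating the stage. Anything birefringent or doubtful goes for wet X-ray diffraction. I will write "amorphous" only where no order appears and the entire spectrum matches the glass.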